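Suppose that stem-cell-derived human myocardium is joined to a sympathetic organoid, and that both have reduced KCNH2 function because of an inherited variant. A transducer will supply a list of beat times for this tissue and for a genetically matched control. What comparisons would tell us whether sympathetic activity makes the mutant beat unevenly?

Most people would begin by adding isoprenaline. But beat times reflect the muscle's resting behaviour, any direct drug action and whatever the neurons release. Isoprenaline supplies beta-receptor stimulation, which is only part of sympathetic signalling, so a negative result cannot exclude the whole. In these mutants it leaves beating regular, whereas nicotine under atropine makes it irregular. The reason is unknown, with alpha-adrenergic signalling and co-transmitters among the possibilities.

Define each interval as I(k) = t(k+1) − t(k). At calcium giving half-maximal force, calculate D = SD(intervals in the first 30 seconds of challenge) − SD(baseline intervals). Rate changes also move D, so inspect the traces for extra beats.

Three comparisons follow. To separate the stimuli, obtain D for 30 µM nicotine under 100 nM atropine and separately for 1 µM isoprenaline. To isolate genotype, repeat both in innervated controls, where propranolol-reversible acceleration with nicotine verifies coupling. To detect direct drug action, which remains possible, obtain D for nicotine under atropine in neuron-free mutants. The subtraction accounts for their occasional resting irregularity.

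If only innervated mutants given nicotine become irregular, retain the neurons and use that challenge.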